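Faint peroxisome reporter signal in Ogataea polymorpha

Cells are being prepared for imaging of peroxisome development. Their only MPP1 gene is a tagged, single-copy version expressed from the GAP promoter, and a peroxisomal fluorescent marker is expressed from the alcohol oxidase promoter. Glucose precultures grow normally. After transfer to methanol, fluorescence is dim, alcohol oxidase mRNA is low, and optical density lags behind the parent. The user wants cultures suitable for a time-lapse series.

Likely cause: The cells may have too little Mpp1. In related yeasts, methanol strongly induces this type of activator, and a lone GAP-driven copy cannot keep up. Target expression weakens, and growth is slow (Komagataella phaffii) or absent (Candida boidinii). Longer exposures would only hide such a defect. Its extent in Ogataea is uncertain and needs checking.

Check: Put the same tagged gene under its native promoter in the deletion background. Recovery implicates the promoter and clears the tag. Compare this control with one to three confirmed GAP copies, measuring MPP1, alcohol oxidase, DAS and FLD1 mRNA before transfer and hourly for four hours. Use ACT1 for normalization and the control on glucose as the common calibrator. Monitor density and supernatant formaldehyde, by Nash assay, over several days. Formaldehyde should rise briefly and then clear.

Remedy: Adopt the minimum dosage giving control-like growth and clearance, since surplus activator is not always harmless. If the imaging compares methanol concentrations, use the native-promoter strain. Additional copies can repair growth while leaving the concentration response abnormal.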